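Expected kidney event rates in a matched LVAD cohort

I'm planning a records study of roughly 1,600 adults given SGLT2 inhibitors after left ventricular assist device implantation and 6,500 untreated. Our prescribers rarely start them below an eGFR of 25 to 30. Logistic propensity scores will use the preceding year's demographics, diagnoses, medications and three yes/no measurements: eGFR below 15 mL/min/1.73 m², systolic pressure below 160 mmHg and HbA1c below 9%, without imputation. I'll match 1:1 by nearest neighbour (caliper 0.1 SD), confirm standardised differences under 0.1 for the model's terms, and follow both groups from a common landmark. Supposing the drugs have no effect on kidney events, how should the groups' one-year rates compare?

Let's follow kidney function from the clinic to the final rate. The prescriber sees the actual eGFR and rarely treats below 25 to 30, so almost everyone under that level lands in our untreated pool. We then reduce eGFR to whether it was below 15. A patient at 20 now looks identical to one at 80, and a missing measurement may look the same too.

Next we match, and untreated patients at 15 to 30 pass straight through, despite having almost no treated counterparts. Our balance check looks fine because it examines only the terms we kept. Could diagnoses and medications recover the lost information? They recover some, but kidney codes are coarse and often stale after implantation, when function changes quickly.

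As a rough illustration, if 15% of matched controls fall in that band and have three times the risk, their overall risk is 1.3 times that of users. We get a risk ratio near 0.77 from an inert drug.

So we should expect fewer kidney events in the treated group, falsely suggesting protection. We should restrict both groups to a measured eGFR of at least 30, match on continuous pretreatment eGFR taken at comparable times, and check balance on those values.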